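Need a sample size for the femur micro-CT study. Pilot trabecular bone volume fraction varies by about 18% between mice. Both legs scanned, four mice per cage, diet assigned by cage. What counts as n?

Your n is the number of cages, because diet is assigned by cage. Average the two femurs for each mouse, then compare cage means, or use a mixed model with cage as a random effect. The second leg improves precision but adds no independent replicate.

I'd plan on seven cages per diet, or 28 mice per group. That assumes your 18% is a coefficient of variation, with two diets, a 20% relative difference to detect, 80% power and a two-sided alpha of 0.05. I've also assumed a within-cage correlation of 0.2, which gives cage means a standard deviation of about 11.4% of the mean.

The effect size matters most: a 25% difference needs about five cages per diet, while 15% needs ten or eleven. If the correlation is 0.4, allow nine cages for the 20% difference. If your pilot came from only one or two cages, it may understate the variation, so lean higher.

If housing is still flexible, two mice per cage would need about nine or ten cages per diet, but only 18 to 20 mice. Either way, randomise cages to diets, match age and sex, and analyse the same trabecular region blind. Add a spare cage per group if losses are likely.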